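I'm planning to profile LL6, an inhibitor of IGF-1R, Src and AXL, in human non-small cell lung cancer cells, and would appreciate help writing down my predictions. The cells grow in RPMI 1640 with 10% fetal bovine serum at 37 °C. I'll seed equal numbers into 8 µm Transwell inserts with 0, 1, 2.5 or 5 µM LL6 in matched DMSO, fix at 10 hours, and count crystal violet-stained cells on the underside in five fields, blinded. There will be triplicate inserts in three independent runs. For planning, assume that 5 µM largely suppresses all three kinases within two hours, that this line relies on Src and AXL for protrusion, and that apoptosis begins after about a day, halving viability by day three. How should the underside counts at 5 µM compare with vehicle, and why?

Your count reports cells that attached, squeezed through a pore and were still on the underside at fixation. Crystal violet says nothing about why a cell is missing, so the question is what else could lower that number if LL6 had no effect on movement.

Cell death is the obvious candidate. To halve the count by itself, it would have to remove or disable roughly half the cells within 10 hours. On your assumptions, apoptosis starts about 14 hours after you fix, and that degree of loss takes three days, so it should contribute very little. Growth arrest is another candidate, since vehicle cells can keep dividing. With a rough doubling time of 24 to 40 hours, even immediate, complete arrest would lower counts by only about 15 to 25%, and the lag after trypsinisation should shrink that further. If motility were untouched, you would therefore see counts close to vehicle or only slightly below it.

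I would predict substantially fewer underside cells at 5 µM than with vehicle, mainly because migration is impaired. Src and AXL will be suppressed for at least eight of the ten hours, and this line needs them to extend protrusions through the pores. Much of the first two hours goes on settling and attachment, so few cells should cross before inhibition takes hold, although the count is unlikely to reach zero. The 1 and 2.5 µM counts will probably fall in between, but your assumptions do not fix the exact percentages or each kinase's share of the effect.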